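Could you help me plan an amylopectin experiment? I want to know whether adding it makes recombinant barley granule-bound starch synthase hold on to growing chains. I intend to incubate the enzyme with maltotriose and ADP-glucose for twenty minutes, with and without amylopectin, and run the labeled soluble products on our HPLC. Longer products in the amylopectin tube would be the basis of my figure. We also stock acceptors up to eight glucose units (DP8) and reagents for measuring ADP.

Establish the buffer-only behavior first. Without any polysaccharide, this enzyme's products look distributive, or released after each addition, through DP6. DP7 then accumulates, activity almost triples at DP8, and a tail reaches about DP20. An early stop can miss this, so any treatment that simply sped up elongation could appear to create a new mechanism.

1. Follow maltotriose in both conditions until products pass DP7, allowing up to 24 hours. Include a sample taken before donor addition, and drop late samples in which chains shorter than the acceptor are rising.
2. Measure initial rates on DP3 through DP8 in each condition, since the length switch has not been established with amylopectin. Include amylopectin alone, which can also accept glucose.
3. Compare profiles at equal glucose incorporation with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is concentration and k is the relative rate at length n. Vary the unmeasured rates.
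4. Sample DP8 reactions at several low conversions, starting within minutes. Subtract starting impurities and extrapolate the fraction of products at DP10 or longer to zero conversion.

A clearly positive intercept supports retention, and one approaching zero indicates release. Build your figure around those intercepts with and without amylopectin.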